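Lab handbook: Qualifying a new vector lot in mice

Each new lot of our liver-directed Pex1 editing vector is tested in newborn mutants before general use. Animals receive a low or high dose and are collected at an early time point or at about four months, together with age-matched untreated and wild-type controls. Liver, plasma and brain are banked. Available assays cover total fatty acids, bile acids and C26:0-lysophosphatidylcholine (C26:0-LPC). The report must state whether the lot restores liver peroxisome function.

1. List the chemical pool each assay measures and where that pool comes from. Total fatty acid analysis combines free and esterified chains after hydrolysis. C26:0-LPC is a minor intact species influenced by phospholipid synthesis, remodeling, lysophospholipases, biliary clearance and possibly uncorrected tissues. The two need not respond together.

2. Never require a fall in C26:0-LPC to pass a lot. It can hold at untreated levels for months in both plasma and liver despite hepatic recovery, so requiring every lipid to normalize would reject good vector. The reason it persists is unknown.

3. Write separate four-month expectations for the other markers, because their sources differ. Dietary phytanic and pristanic acids should normalize in liver and plasma and may fall in brain. Hepatic C27 bile acid intermediates should normalize. Total very-long-chain fatty acids, mostly made in the body, should approach wild type in liver and stay unchanged in brain. In plasma, expect a substantial fall in total C26:1 but only a mild one in total C26:0.

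4. Reserve tissue for total fatty acids and bile acid intermediates from every animal tested for LPC. These responsive markers decide efficacy.

5. Calculate (untreated − treated) / (untreated − wild type), with a confidence interval. Zero means no rescue and one means full rescue. Omit markers that fail to separate the controls, as mature bile acids may, because the ratio becomes unstable.

6. Compare doses and ages to distinguish slow responses from absent ones. At a low dose, editing and fatty acid rescue can keep improving while LPC stays flat.

7. Check editing, the peroxisomal membrane protein ABCD3 and histology for independent confirmation. Pass the lot if these and the responsive lipids recover. If they remain abnormal, suspect inadequate correction.

8. Report LPC regardless. These expectations cover one mouse model for about four months, and they do not show that persistence is harmless or permanent.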